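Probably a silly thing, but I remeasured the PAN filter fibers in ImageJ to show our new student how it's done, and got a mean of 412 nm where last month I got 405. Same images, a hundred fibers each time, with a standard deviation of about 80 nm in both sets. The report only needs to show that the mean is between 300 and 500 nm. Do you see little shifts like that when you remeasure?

Yes, shifts like that are normal, and nothing is wrong. With a standard deviation of 80 nm and a hundred fibers, each mean has a standard error of about 8 nm, so picking different fibers or spots easily moves it by 7 nm. That may well be less than one pixel in your images, too.

Both means sit comfortably between 300 and 500 nm, so there's no need to measure again. Keep your original result and report 405 ± 80 nm (mean ± SD, n = 100). Your student has just seen a good demonstration of repeatability.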